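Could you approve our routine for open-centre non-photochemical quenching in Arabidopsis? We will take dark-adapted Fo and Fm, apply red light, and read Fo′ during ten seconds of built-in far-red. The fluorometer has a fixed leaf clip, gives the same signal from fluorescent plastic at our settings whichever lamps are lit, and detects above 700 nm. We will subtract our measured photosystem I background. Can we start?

Your result hangs on a narrow gap between two readings, with the instrument configured differently for each, so I looked for anything besides the leaf that could move one of them. In some fluorometers, turning on far-red also turns up the measuring light. Fo′ then comes out too high, and part of the quenching disappears.

Such a boost would raise the signal from any fluorescent object, including your plastic, which has no reaction centres to complicate its response. Since that signal is unchanged at the settings you will use, your instrument has no effect to correct.

Go ahead as written. Subtract the background from Fo, Fo′ and Fm, and calculate open-centre quenching as (Fo/Fo′ − 1) × Fm/Fo.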